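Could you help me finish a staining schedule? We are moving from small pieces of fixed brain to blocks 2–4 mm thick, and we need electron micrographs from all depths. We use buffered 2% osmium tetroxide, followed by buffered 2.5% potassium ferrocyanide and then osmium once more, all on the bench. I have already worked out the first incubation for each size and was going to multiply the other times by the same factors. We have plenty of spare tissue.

Multiplying everything could leave your largest blocks with depleted surfaces, because ferrocyanide can draw osmium out, outermost tissue first. Extreme room-temperature soaks can even cause disintegration, yet cutting them short risks gradients.

Avoid a blanket cutoff too. Experience varies among labs, and 2 mm brain can stain well after 17–22 hours at room temperature with osmium afterwards.

First seek a validated protocol for each size and follow it unabridged. Without one, vary only ferrocyanide time, from 90 minutes to a day. Inspect periphery and core by electron microscopy, and keep the shortest bath satisfying both.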